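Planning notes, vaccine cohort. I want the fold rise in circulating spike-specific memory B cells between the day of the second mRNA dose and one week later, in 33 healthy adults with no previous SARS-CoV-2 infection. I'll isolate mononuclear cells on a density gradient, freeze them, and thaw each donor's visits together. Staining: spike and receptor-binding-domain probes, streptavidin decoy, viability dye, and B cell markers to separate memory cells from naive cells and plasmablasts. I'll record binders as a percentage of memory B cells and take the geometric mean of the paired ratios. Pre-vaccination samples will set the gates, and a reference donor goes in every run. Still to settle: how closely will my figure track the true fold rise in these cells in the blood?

Your ratio equals the fold rise per volume of blood only if the total memory B cell pool stays about the same size, so I would consider that first. Age and past exposures make the pool differ between people, but those differences cancel within each pair. The responding cells are probably around a percent of the pool or less, so their expansion barely moves the denominator. Vaccination can briefly redistribute lymphocytes, but that has largely settled by a week. The pool would have to halve or double to put you out twofold, whereas I would roughly expect shifts of 10 to 20% in individuals, and less in the cohort mean.

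Plasmablasts could matter more, because they surge about a week after the second dose and some bind probe. However, your panel separates them from memory cells. Just keep the memory gate broad enough to include recently activated, CD21-low cells.

Background could also compress the ratio if the first value were near the detection limit. Your starting point is three to four weeks after priming, when most healthy adults already have measurable spike-specific memory cells, and the decoy and pre-vaccination samples let you keep background low and see what remains.

I expect your figure to track the true fold rise well, probably within roughly 20 to 30% for the cohort, with more scatter in individual donors. Processing and freezing losses should largely cancel between paired visits. Go ahead as planned, and report it as the rise in spike-specific frequency among circulating memory B cells.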